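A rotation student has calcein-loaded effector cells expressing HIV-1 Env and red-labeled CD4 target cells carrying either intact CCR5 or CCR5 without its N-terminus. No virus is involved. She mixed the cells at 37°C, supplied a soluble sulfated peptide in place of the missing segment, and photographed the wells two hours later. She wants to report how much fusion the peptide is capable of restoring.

**Why might her photographs understate rescue?**

The peptide binds quickly, but Env then appears to need hours, with peptide bound, to engage truncated CCR5. At 37°C, Env probably inactivates first, so one that uses peptide poorly can score severalfold too low.

**What schedule should she follow?**

She should add 200 μM peptide when mixing the cells, hold them for two hours at the warmest temperature that prevents fusion, and then give them two hours at 37°C without washing. Adding peptide late wastes the hold because the slow step cannot start without it. She must find each receptor's arrest temperature separately, expecting about 27°C for truncated CCR5 with peptide and 18°C for intact CCR5. The truncated receptor engages poorly at 18°C.

**How should she calculate and check rescue?**

F is fused cells divided by fused cells plus unfused targets touching effectors. Percent rescue is 100 × [F(truncated with peptide) − F(truncated alone)] / F(intact), ideally at matched receptor density. Saturating gp41 inhibitor added just before warming should abolish dye mixing. Because the timing rests on one Env, she should lengthen the hold until rescue plateaus.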